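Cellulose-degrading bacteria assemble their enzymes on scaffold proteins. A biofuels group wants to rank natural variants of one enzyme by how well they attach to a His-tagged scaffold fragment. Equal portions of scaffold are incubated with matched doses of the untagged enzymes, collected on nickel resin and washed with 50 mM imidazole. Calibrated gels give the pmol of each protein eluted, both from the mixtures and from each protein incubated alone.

Rank the variants by background-subtracted enzyme at fixed scaffold input, and show scaffold recovery separately. The reason follows from how the bands form.

Let each tube receive T pmol of scaffold, of which a fraction r survives washing. The scaffold band contains S = rT. The enzyme band contains E = P + N, where P is held through scaffold and N sticks nonspecifically. The enzyme-only tube estimates N, giving P = E − N.

For variant v and reference enzyme w, the common input cancels:

R = (Pv/T) / (Pw/T) = Pv/Pw.

Using recovered scaffold instead gives:

R′ = (Pv/Sv) / (Pw/Sw) = R × (rw/rv).

The two agree only when retention is equal. If enzyme binding helps scaffold withstand imidazole, a weaker variant has rv below rw, and R′ flatters it. The lane ratio then describes only the composition of what remained.

This dependence is not established for most pairs. Test it by comparing S with the scaffold-only control in independent repeats, and use R′ only if they match. Because P includes retention as well as complex formation, R is semiquantitative and needs confirmation by another capture method.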